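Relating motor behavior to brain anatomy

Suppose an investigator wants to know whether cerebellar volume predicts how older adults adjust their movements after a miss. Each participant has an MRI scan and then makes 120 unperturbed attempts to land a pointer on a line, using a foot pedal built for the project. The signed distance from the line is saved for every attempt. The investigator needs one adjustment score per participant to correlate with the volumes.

Scores computed from all attempts would mix error correction with learning the pedal, so an anatomical correlation could reflect either. Large, one-sided early misses depress such scores unequally across participants.

Isolate each participant's stable performance first. Starting with the last ten errors, extend the window backward one attempt at a time, computing a robust mean for each. Retain the window giving the narrowest 95% confidence interval, provided its errors look level and near zero. There, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. Correlate the index −b1 with volume.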